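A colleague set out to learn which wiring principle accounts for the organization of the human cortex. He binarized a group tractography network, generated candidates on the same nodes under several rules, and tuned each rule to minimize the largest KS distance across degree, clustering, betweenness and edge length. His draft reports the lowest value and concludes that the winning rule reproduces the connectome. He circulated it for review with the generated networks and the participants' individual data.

The draft shows similar distributions, and that agreement comes mainly from short-range structure. When edges are moved without changing their lengths much, short ones raise the score most, apparently because they complete many triangles. Long ones raise it less while doing more to alter which nodes are hubs. The winner could thus lack nearly all the real long connections.

The essential revision is a table of accuracy by length. For edges under 30 mm, from 30 to 90 mm and over 90 mm, give the share of empirical edges reproduced and the share of generated edges that do not exist in the data. Put the node-by-node degree rank correlation beside it.

Four further analyses will make that table interpretable.

First, degrade the real network gradually, replacing each edge once with an unconnected pair about equally far apart. Use ascending, descending and random length order, with roughly 30 runs averaged for each, and follow degree correlation and every KS component. The size of the asymmetry is not well established, and this reveals it for his network.

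Second, fit a purely spatial rule and a rule based on similarity of smoothed random maps. If either ties with the winner, the score has not identified a mechanism.

Third, calculate max(KS) and degree correlation between real participants, holding atlas and density constant. The model needs to resemble the data about as closely as people resemble each other, on both counts.

Fourth, bin node pairs in 10 mm steps and check whether the rule's highest-probability quartile is connected more often than the bin as a whole. No advantage at long distances suggests that a new rule is needed, as rescoring existing candidates is unlikely to help.

Until then, he should claim only a distributional match, confined to binary cortical networks.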